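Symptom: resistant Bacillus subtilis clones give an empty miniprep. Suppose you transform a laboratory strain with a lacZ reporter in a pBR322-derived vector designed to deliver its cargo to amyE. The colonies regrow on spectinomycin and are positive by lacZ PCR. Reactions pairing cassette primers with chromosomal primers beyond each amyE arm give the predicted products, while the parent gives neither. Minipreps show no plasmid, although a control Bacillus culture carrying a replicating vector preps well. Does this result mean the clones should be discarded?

No. An empty miniprep is the correct result for this construction.

Missing plasmid is a concern when a shuttle vector is supposed to replicate freely. Some B. subtilis hosts built by plasmid integration retain E. coli vector DNA, as WB800N does with bla, the ColE1 origin and much of tetA. Primers within that DNA amplify the untransformed host, and a shuttle vector that shares it may recombine into the chromosome. In that setting, you need to see free plasmid before banking a clone.

Your vector, however, was designed to place the reporter at amyE, and the junction products confirm that locus. Finish the ordinary checks for an integrant.

1. Check on the map that each outer primer lies beyond the homology arm carried by the vector. This is what makes its product evidence of location. The lacZ band alone shows only that the gene is present.
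2. Match both junction products to their predicted sizes for each clone you want to keep, and record the blank parent lanes with them.
3. Streak two or three of these clones to single colonies on spectinomycin, so that each stock will come from a pure culture.
4. If it is part of your routine, patch them on starch agar beside the parent, grow overnight and flood the plate with iodine. Disruption of amyE removes the clear halo seen around an amylase-positive parent. Keep a separate live plate.
5. Grow each purified clone, prepare a glycerol stock and record the reporter as a chromosomal insertion at amyE.

There is no reason to lengthen the lysis, repeat the minipreps or change hosts, because these cells were never meant to maintain a free plasmid. Accept the clones and proceed to the reporter assays.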